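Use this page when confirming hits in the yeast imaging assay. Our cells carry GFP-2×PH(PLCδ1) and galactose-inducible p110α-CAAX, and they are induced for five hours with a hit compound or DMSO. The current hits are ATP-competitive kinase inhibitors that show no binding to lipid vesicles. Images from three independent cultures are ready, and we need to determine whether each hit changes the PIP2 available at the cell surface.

1. Score the percentage of membrane-labeled cells and compare each hit directly with DMSO. Blocking p110α spares PIP2, so labeling should rise.
2. Keep the present strain. A weaker enzyme that lowers PIP2 only partway is needed when a compound binds the lipid itself, because the probe probably outcompetes such compounds at normal PIP2 levels. These hits bind a kinase and leave lipids alone, so that competition does not arise.
3. Interpret restored labeling as more available PIP2, since the probe is simply following its lipid.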